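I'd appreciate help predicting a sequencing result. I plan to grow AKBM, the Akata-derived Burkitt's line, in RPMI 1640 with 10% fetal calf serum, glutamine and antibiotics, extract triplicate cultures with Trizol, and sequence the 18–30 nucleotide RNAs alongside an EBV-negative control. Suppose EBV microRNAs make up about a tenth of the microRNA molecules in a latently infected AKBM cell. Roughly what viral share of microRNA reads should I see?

Small-RNA library methods were built around ordinary cellular microRNAs, and rely on a length of about 22 nucleotides, a 5′ phosphate and a ligatable 3′ hydroxyl. EBV microRNAs are made by the same Drosha and Dicer machinery and share those properties, so neither Trizol nor your size window should discriminate against them as a class. Ligation preferences can distort individual microRNAs severalfold, but your viral total sums dozens of sequences, so the errors partly average out. A few abundant species dominate each pool, which leaves perhaps a twofold uncertainty.

Going from one infected cell to a whole culture also assumes that the cells keep their virus, and Akata derivatives can lose EBV episomes. Half the cells would have to become negative to halve your share. That is a concern after prolonged unselected passage, but is unlikely in a short expansion from a verified stock. EBER staining would confirm this if the stock's history is unclear.

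You should see about 10% of microRNA reads mapping to EBV, with 5–20% as a rough range. They should be overwhelmingly BART microRNAs, with little BHRF1 given this line's type I latency, and the negative control should give essentially none. Use viral plus human microRNA reads as the denominator, since the size fraction also contains other RNA fragments.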